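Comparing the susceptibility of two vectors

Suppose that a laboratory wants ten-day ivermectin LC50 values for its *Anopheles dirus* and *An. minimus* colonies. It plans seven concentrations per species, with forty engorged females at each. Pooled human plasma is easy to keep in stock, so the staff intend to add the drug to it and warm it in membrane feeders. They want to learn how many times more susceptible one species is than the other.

The comparison should be made in fresh whole blood. Relative to blood, spiked human plasma kills fewer *An. dirus* at about 7–11 nM and more *An. minimus* at about 1.3–2.0 nM. The more tolerant species therefore looks still more tolerant, the more sensitive one looks still more sensitive, and the gap is exaggerated. The cause of this reversal is unsettled. Routine controls give no warning, because the two meals produce similar feeding rates and similar survival without drug.

Thawed whole blood is no alternative. Expect under a fifth of *An. dirus*, and hardly any *An. minimus*, to take it.

To prepare meals, dilute the DMSO stock in human AB-positive plasma in amber glass, to 100 times each target concentration. Add one part to 99 parts fresh blood. For example, 20 µL at 800 nM in 1,980 µL of blood gives 8 nM. Maintain both colonies on 10% sucrose, ending any multivitamin syrup 48 hours after emergence.

Never apply one species' plasma correction to the other. Fit each curve from its own blood meals, and divide the two LC50 values.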